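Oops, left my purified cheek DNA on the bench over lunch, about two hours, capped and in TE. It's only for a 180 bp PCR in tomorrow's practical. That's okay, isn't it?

Yes, it's fine. Purified DNA in TE is stable for days at room temperature, because the EDTA holds nucleases in check, and a 180 bp target is very forgiving anyway. Pop it in the fridge overnight, give it a flick and a quick spin tomorrow, and use your usual amount.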